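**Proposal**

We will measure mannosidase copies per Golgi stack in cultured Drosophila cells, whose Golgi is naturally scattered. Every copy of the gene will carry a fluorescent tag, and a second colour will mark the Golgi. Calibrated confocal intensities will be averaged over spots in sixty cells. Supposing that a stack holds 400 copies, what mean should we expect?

**Review**

Untagged enzyme would be the usual concern, but all gene copies are labelled.

My concern is equating a detected object with a biological unit. Whenever a method lumps units together, it finds too few and assigns too much to each. Something similar happens when neural responses are clustered to count the variables they encode: the count runs low, probably partly because related clusters merge.

Stacks can pair in insect cells, so I suspect your mean will exceed 400. With equal contents and a paired fraction f, expect 400 × (1 + f).

In nocodazole-treated endothelial cells, about half the objects can be dimers, which here would give 600. Evidence across laboratories is mixed, and that fraction cannot be borrowed for flies. Please establish single-stack length by electron microscopy, treating the endothelial 0.6 μm only as a guide, and confirm some pairs. Divide each spot's deconvolved marker length by your unit, rounding to a whole number of at least one. Report total molecules over total stacks for each cell, together with the measured paired fraction.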